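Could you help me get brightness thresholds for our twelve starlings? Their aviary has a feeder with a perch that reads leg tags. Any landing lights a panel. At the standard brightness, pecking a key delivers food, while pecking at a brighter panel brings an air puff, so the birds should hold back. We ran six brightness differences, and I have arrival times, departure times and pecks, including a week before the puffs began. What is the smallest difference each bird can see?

First separate passing landings from feeding attempts. A bird that touches down and flies straight off scores as withholding whatever the panel shows, which inflates false alarms and makes its vision look worse.

Plot perch times from the puff-free week, with and without pecks. If there is a sharp peak of brief, peckless landings, fix a cutoff just beyond it, below which hardly any landings contain pecks. Do this before calculating sensitivity. Remove every landing under that cutoff, whatever the brightness or response, and keep longer peckless stays. Without a distinct peak, remove nothing.

For each bird and difference, calculate (peckless landings + 0.5)/(landings + 1) for brighter panels (H) and for standard panels on the same days (F). The threshold is where d′ = z(H) − z(F) crosses 1, with z the inverse normal cumulative distribution.

Report thresholds with and without the brief landings, because some birds may leave on recognising the bright panel. Losing a larger share of bright-panel landings points to this. Try nearby cutoffs too, and distrust the filter if H collapses.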